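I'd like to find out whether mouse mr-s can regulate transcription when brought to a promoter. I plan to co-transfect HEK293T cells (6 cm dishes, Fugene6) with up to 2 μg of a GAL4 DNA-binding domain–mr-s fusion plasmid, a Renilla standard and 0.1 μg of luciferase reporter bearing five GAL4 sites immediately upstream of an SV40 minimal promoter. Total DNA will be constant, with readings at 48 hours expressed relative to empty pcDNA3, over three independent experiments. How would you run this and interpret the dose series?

My first question is whether GAL4 binding alone could shift the reporter, since empty pcDNA3 doesn't control for that. The isolated domain lacks strong regulatory activity, and upstream sites shouldn't obstruct initiation. I'd expect a small effect, roughly under twofold, which could confuse a marginal result but hardly a five- to tenfold change.

Next I wonder what saturates. Roughly, 0.1 μg of reporter is 2 × 10^10 copies, against 3 × 10^11 for 2 μg of effector. Each expressed effector plasmid yields many proteins, so the five sites could fill well below the top dose. T antigen can also amplify these SV40-origin plasmids over 48 hours. An early plateau would therefore be unsurprising, while changes confined to the highest dose could reflect competition for transcription factors.

I'd go ahead with 0, 0.03, 0.1, 0.3, 1 and 2 μg, balanced with pcDNA3, at about 3 μL Fugene6 per μg DNA. I'd include matched GAL4-only doses and a reporter lacking the sites, blot for the fusion, and check raw Renilla before normalizing. I'd read a graded, site-dependent fall in firefly/Renilla beyond GAL4 alone as repression by tethered mr-s, and a rise as activation. A flat series would mean no detectable activity in this setting.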